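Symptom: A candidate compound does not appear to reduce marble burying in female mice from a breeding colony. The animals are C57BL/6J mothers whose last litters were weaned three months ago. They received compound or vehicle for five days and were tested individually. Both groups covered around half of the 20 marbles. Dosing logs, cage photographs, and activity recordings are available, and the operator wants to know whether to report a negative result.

Assessment: If the routine checks below pass, report that no reduction was detected at this dose.

Testing mothers causes trouble when they are lactating and have their pups with them. Such dams bury about one marble in either a home or a new cage, and a decrease becomes measurable only once the litter is taken out. They also need their own dose data, as repeated low-dose citalopram can bring separated dams close to zero while doing nothing in nulliparous females. These mice finished nursing months ago and were tested alone. Their controls left ample room for a decrease, so the ordinary reading holds.

Work through these checks in order.

1. Verify the dose, preparation, route, and interval before testing against the logs. A delivery error can make an active compound look inactive.
2. Confirm that both groups had the same conditions, normally 5 cm of sawdust, 30 minutes to acclimate, and 20 minutes with the marbles.
3. Have a blinded colleague rescore the photographs, counting only marbles that are at least two-thirds covered.
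4. Examine the activity recordings for sedation or agitation, either of which can alter burying. Add a rotarod test if coordination is in doubt.
5. Check the sample size. For 80% power, each group needs about 16 × (SD / difference)² mice, where the difference is the reduction the experiment was meant to detect.
6. Calculate the treatment difference and its confidence interval. An interval that excludes a worthwhile reduction supports a negative conclusion. One that includes both zero and a worthwhile reduction leaves the question open.

Resolution: Keep the assay as it is, and repeat it only if you find a procedural fault or too little precision. Describe the subjects as nonlactating former breeders, and limit the conclusion to that population and regimen.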